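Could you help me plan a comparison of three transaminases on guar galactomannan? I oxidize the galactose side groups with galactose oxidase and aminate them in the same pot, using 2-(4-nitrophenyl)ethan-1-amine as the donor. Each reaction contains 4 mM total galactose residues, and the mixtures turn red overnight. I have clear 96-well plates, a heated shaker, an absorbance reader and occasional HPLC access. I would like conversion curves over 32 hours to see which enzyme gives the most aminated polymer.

Seal the plate with adhesive film, shake it upside down, and keep that one film on for all 32 hours. Your red color is a precipitate. In upright wells it forms an opaque suspension that is only semi-quantitative, but on the adhesive it builds a transparent layer you can measure.

Set up quadruplicate 200 µL reactions containing your substrate and oxidation system, 10 mM donor, 20 µM pyridoxal phosphate and 0.15 mg/mL transaminase in 50 mM HEPES, pH 7.5. Include blanks without transaminase. Press optically clear PCR film over every well and record a baseline.

Incubate inverted at 37 °C and 600 rpm, with liquid against the adhesive. For each measurement, turn the plate upright, read through the film at 440 nm, averaging nine positions per well, and return it inverted. Changing the seal would throw away the signal collected so far.

Treat 0.1–1.0 mM pyruvate standards the same way, allowing about 24 hours for completion, ideally verified by HPLC. Fit their blank-corrected absorbances and calculate:

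Product (mM) = (blank-corrected absorbance − intercept) / slope

Conversion (%) = 100 × product / 4

Say that this denominator counts all galactose, because counting only oxidized residues can roughly double the answer. The quantitative range ends at 1.0 mM, which is 25% conversion for you. To go higher, lower the volume per well and recalibrate.

Oxidized guar can gel and hold color away from the adhesive. After the last reading, peel off the film, rinse it with water, stick it on a clean plate, and read film and leftover liquid separately. If much color remains behind, reduce the oxidase stepwise until yield begins to drop.

Judge the enzymes on their full curves, as the quickest may also die first. The assay tracks donor consumption and has little independent validation on polymers, so analyze your winner's product directly.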